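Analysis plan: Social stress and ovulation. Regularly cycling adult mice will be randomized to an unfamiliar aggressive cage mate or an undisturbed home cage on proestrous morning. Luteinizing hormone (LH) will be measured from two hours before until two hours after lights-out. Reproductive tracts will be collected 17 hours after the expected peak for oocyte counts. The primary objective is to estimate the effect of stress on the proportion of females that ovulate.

Any oviduct lacking ampullary oocytes will be dissected along its full length, with oocyte number and position recorded. This is necessary because early ovulation can leave both evening LH and the ampulla negative, inflating apparent blockade.

Outcomes will be classified as approximately on time (ampullary oocytes), presumed early (oocytes further down) or undetected at collection (both oviducts empty throughout). The first two classes will count as ovulation, regardless of LH. Damaged tracts without oocytes will be reported as indeterminate. Because position only suggests timing, presumed early ovulation will prompt earlier collection in another cohort.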